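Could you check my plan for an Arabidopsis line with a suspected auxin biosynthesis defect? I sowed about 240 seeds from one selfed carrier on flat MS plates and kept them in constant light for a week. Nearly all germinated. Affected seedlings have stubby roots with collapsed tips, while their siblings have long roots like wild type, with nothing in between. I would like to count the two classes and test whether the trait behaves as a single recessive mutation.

Go ahead with the plates you have. Growth conditions become a concern when a weak auxin defect leaves mutants looking like wild type, as happens with wei8 on flat plates in the light. Such lines can need vertical growth with three dark days and four light days before they can be scored. Your affected seedlings already have collapsed tips and form a separate class, so there is nothing to gain by intensifying the phenotype for this count.

Score every seedling and note how many seeds failed to germinate. For N seedlings, expect N/4 affected and 3N/4 normal. Calculate (observed − expected)²/expected for each class and add the two values. With one degree of freedom, a total above 3.84 rejects the 3:1 ratio at the 5% level. A smaller total is consistent with one segregating recessive locus.

Keep normal siblings to maintain the line, since about two thirds should be carriers, and record the orientation and lighting. Attributing the defect to auxin production will still require auxin measurement or rescue.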